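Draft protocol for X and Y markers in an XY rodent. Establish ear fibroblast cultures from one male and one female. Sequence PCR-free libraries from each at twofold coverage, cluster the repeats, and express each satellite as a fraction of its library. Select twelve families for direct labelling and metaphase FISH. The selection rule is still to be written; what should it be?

Amplification bias, the familiar concern in counting repeats, is addressed by the PCR-free libraries.

However, each candidate will be reduced to one number covering many sites. Such a number hides how the sites are distributed, and mostly follows the biggest contributors, relevant or not.

If those are autosomal, a Y block can vanish into a male/female ratio near 1, and one animal's enlarged array can pose as a massive sex difference. Equal amounts on different arms go unnoticed too. Selecting by ratio alone would lose good probes, so divide the panel:

1. Give up to six places to families with male/female ratios of at least 2 or below 0.75, or no female reads, most abundant first.
2. Keep rare families with strong male bias in that queue, as potential Y-exclusive probes.
3. Fill the remaining places irrespective of ratio. After any known from relatives' sex chromosomes or linked to ribosomal DNA, take the most abundant tandem families and some near 0.1–0.25% of the genome.
4. Hybridize both cultures and several additional animals per sex, recording arm, position, site number and intensity.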